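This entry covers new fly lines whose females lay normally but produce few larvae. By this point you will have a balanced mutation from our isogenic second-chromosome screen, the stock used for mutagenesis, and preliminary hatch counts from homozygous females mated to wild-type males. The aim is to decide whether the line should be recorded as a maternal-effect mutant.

1. Cross parental females and CyO sisters alongside the mutants. Inbred parents can lose roughly half their eggs, hiding an effect, whereas sisters mask recessive background faults.
2. DAPI-stain embryos fixed at about 50 and 90 minutes and score their cycles, because hatching cannot show when development stopped.
3. Find where parental embryos stall. Cycle 1 is a candidate, though sparsely documented.
4. Compare genotypes before and after dropping that stage from all three, to separate the failures.
5. Accept the line if the controls converge and it trails both. If it stalls where the parent does, outcross and retest.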